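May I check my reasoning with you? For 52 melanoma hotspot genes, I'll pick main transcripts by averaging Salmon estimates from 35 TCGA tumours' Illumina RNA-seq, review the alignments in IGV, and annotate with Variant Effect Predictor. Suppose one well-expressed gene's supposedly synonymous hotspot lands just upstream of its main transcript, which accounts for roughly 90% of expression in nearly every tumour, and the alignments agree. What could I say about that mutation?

The main thing to consider is whether the RNA you measure still represents what the tumour made. A transcript sits in excised tissue until freezing, may be nicked during that wait or during extraction, and is then typically captured by its poly(A) tail. Any break separates its 5′ end from the captured portion. Priming and GC bias can thin coverage of first exons further, so a long isoform could look like one starting downstream of your hotspot.

To change your answer, though, that loss would have to make a dominant long isoform appear to be a minor one in nearly every tumour. Degradation varies between specimens and usually produces a gradual decline towards the 5′ end. A real start gives a more localised rise in coverage at a consistent position, often with distinguishing splice junctions. With a well-expressed gene, roughly 90% agreement across tumours and supporting alignments, this artefact is unlikely. Short reads do blur the exact start, so CAGE data would help if the site is within a few dozen bases of it.

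A separate risk is treating recurrence as evidence of selection. In a melanocyte, promoter DNA bound by ETS factors is unusually susceptible to UV damage, and bound proteins can hinder repair. This can readily generate passenger hotspots, particularly C-to-T changes beside a TTCCG motif. It affects what you can say about function, while leaving the reclassification intact.

You can say that the mutation is best annotated as an upstream, noncoding, putative promoter variant for the predominant transcript in melanoma. The synonymous label comes from a transcript model that contributes little expression there. Report both annotations with their transcript identifiers. Whether it changes expression or drives the cancer remains open, and the next steps would be to inspect the motif and compare expression in carriers and noncarriers, including any neighbouring gene sharing the promoter.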